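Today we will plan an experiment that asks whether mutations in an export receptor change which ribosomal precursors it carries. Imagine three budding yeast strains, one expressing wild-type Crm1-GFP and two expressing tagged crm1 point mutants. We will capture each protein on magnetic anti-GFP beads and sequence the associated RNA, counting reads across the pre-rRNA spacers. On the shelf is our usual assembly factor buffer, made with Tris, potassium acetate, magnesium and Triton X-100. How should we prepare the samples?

Most of you would reach for that bottle, since it works for Pwp2, Tsr1 and Nop7. With Crm1, however, it can give you no detectable pre-ribosomes, even the established cargoes. You could sequence three samples of background and conclude that the mutations make no difference.

In a phosphate/NP-40 buffer, Crm1-GFP brings down 35S, 27S, 20S and 25S RNAs, and you need not add Ran. Write down the recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.

Before making libraries, run a pilot on tagged wild-type and untagged cells. Lyse them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Divide each extract between the two pulldown buffers. Each tube gets 15 A260 units in 250 µl, plus 500 µl of buffer containing 600 U/ml RNase inhibitor, with detergent brought to 0.2% final. Bind to 25 µl of anti-GFP beads for two hours at 4°C, and wash four times in the matching buffer. Take one fifth for a Crm1 Western blot and the remainder for Northern blots.

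Now look for 20S and 27S, the RNAs of the known pre-40S and pre-60S cargoes. Compare their enrichment over the untagged sample at similar amounts of recovered Crm1. If wild-type bait arrives without them, that preparation cannot tell you what a mutant has lost.

Might phosphate simply make everything stick? Include tagged Pwp2 to check. In this buffer it recovers 35S and 23S while leaving 20S, 27S and 25S behind.

If your usual buffer delivers both known cargoes, stay with it. If it misses them and phosphate enriches them, prepare all three strains for sequencing in the complete phosphate buffer.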